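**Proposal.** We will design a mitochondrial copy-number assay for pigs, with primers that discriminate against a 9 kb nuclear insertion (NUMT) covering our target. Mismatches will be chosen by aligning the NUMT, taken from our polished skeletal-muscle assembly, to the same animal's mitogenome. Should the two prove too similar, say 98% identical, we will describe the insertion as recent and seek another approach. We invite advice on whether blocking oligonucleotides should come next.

**Review.** The obvious concern, that the comparison mitogenome might represent the wrong breed, does not arise, since it comes from the same animal.

I am less sure of the other half of the alignment. It describes a low-copy sequence reconstructed in the presence of a high-copy relative. Under those conditions reads from the relative can be recruited to the wrong place, and the finished sequence may show a resemblance that the DNA itself lacks.

Muscle yields abundant mitochondrial reads, so the assembly could conceal mismatches that exist in the pig. The applicants would then abandon a workable primer design, order blockers against a sequence that isn't there, and wrongly call the insertion recent.

A pig NUMT can sit at its correct position and still be assembled at 98% identity when its true value is near 90%, probably because mitochondrial bases overwrite its own. That makes it appear about five times too young, and hides roughly eight differences per hundred bases. Most loci escape, so a high value needs testing before it is either accepted or rejected.

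The next step should therefore be to locate this insertion by its flanks in independent pig assemblies and compare each copy's identity to one mitogenome. If the applicants' copy exceeds the rest by several points, they should rebuild it from flank-anchored long reads or amplicons and redesign the primers. Blockers, and any claim of youth, should wait until independent sequences confirm the close match.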